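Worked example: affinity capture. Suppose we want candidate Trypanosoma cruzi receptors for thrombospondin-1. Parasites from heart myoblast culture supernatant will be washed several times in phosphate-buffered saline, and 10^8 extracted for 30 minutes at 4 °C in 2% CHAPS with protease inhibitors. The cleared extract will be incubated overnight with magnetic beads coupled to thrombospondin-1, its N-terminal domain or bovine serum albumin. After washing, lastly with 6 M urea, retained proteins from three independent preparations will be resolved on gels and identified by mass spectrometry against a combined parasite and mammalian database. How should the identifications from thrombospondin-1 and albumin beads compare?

The thrombospondin-1 beads should yield a small set of parasite proteins that recur across the three preparations and are absent or much scarcer on albumin beads. Those also captured by the N-terminal domain probably bind that region. Abundant proteins such as tubulin may appear on every bead type and count as background.

Since the parasites came from a mammalian culture, could myoblast or serum proteins pass for parasite receptors? Some may survive washing, and because thrombospondin-1 has many mammalian partners, they could even be enriched over the albumin control. To mislead us, however, they would have to be assigned to the wrong organism. Trypanosomes and mammals are so distantly related that most tryptic peptides differ, even in conserved proteins, and the search includes both sets of sequences. Carryover will therefore be listed as mammalian, while the occasional shared peptide cannot establish a parasite identification by itself.

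The expected comparison holds. Proteins identified by parasite-specific peptides and reproducibly enriched over albumin are the candidate receptors.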